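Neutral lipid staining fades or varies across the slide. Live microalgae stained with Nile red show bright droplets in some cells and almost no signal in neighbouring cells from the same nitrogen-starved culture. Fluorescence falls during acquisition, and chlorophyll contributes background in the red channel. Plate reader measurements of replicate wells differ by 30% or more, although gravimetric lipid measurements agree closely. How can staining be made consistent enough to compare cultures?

Uneven dye entry through the cell wall is the likeliest cause, compounded by bleaching, dye precipitation and cell settling. Standardise permeabilisation first.

1. Dilute cultures to the same cell density, around one million per mL, within a range you have confirmed is linear.
2. Test 5, 15 and 25% DMSO with 1 µg/mL Nile red for 10 minutes at 37 to 40 °C in darkness. Choose the lowest concentration that stains evenly. If cells must stay viable, try about 10% glycerol instead.
3. Add dye from a DMSO stock and mix immediately, since it precipitates in water. Run a 30 minute time course, then always read at the same point on the plateau.
4. Excite at 490 to 530 nm and collect around 570 to 590 nm to exclude chlorophyll. Subtract unstained cell and dye-only blanks.
5. Use black plates and four or more replicates, shaking just before reading. Include a reference culture on every plate.
6. On slides, focus in brightfield and take one brief exposure per fresh field.

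If stronger permeabilisation lights up the dark cells, uptake was the problem. If they also lack refractile droplets in brightfield, the variation is biological.

Should replicates still differ by more than 10 to 15%, try BODIPY 505/515, ideally by flow cytometry. Calibrate either dye against your gravimetric values for each species, remembering that those include membrane lipids.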